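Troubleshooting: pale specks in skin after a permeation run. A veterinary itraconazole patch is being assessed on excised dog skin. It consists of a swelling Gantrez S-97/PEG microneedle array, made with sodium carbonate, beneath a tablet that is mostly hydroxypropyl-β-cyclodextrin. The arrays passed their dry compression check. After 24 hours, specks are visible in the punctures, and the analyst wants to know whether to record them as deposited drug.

Such specks can arise when concentrated cyclodextrin dissolves over this gel and the needles shed their tips. Dry compression cannot reveal that weakness. Before wiping, magnify both skin and array, and match the specks to shortened needles. Repeat the full wear period alongside tablets with glucose replacing the cyclodextrin. If only the cyclodextrin arrays lose tips, change to citric-acid-crosslinked PVA/PVP. If both groups do, check curing, swelling and handling. Evidence for this incompatibility is limited, so confirm that the replacement comes out whole under your own tablet.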